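**Hollow clusters in drinking-water biofilms**

In confocal images of stained, unfixed drinking-water biofilms on PVC, large clusters can look hollow, and biovolume and area coverage can fail to reflect high cell counts and ATP. Relying on fluorescent voxels alone could therefore make you report a plateau while cells multiply.

Poor dye penetration is a possible explanation, but it isn't established. Dark cores could also be real cavities or reflect light attenuation. The plateau could be real too, because the signal is mostly matrix, which may recover more slowly than cells after high chlorine.

This pattern is known from one chloraminated supply, with SYTO9, Sypro Orange and ConA staining, mainly at high biomass. Biovolume can still register early growth and losses during high chlorine. Whether other systems behave alike isn't established.

**Measure cells alongside images**

Counts and ATP reveal increases that biovolume misses, whichever explanation holds.

1. Split each coupon. Image one piece, inspecting vertical sections through the largest clusters.
2. Sonicate the other piece for 3 minutes in 50 mL of filtered, dechlorinated tap water.
3. Scrape it and rinse with 10 mL. Sonicate the scraper for 1 minute in 5 mL, then pool the liquids.
4. Measure total and intact cells by flow cytometry, along with intracellular ATP, and express each per coupon area. Lysis, incomplete dispersal and extracellular DNA can bias these measurements.

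**Check whether dark cores will stain**

Image hollow clusters on two stained pieces. Restain one with more concentrated dye for longer than the usual 10–20 minutes, holding the other in buffer. Rinse thoroughly and reimage the same clusters at fixed, unsaturated settings, comparing core-to-rim brightness per channel at equal depth.

If only restained cores brighten, staining was incomplete, though matrix may also lag. Try that stronger, longer staining first, confirming that cores fill. If cores stay dark, the cause remains unresolved, so report biovolume with and without cluster interiors.

**When to rely on confocal measurements**

Usual imaging serves for cluster position and top height, even with dark cores. However, height tracks intact counts poorly and does not track ATP.

Stained bare PVC also gives a signal, so exclude the bottom slices that glow on an identically stained sterile coupon. If the largest clusters are solid to the base, keep ordinary voxel counting as your measure of stained volume. If they are hollow, run the check before interpreting biovolume. Whenever your question is whether attached cells are increasing, base the answer on counts and ATP.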